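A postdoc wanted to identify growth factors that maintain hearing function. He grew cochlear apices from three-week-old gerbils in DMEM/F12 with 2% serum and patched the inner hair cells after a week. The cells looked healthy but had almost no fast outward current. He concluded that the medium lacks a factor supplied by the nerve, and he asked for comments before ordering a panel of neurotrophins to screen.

Such recordings arise when millimolar calcium closes resting transducer channels, depriving cells of the depolarisation that keeps them mature. They survive at least eight days, yet lose BK current by about day 5 and regain immature I_K1, around 100 pA by day 8. No missing growth factor is needed to explain this.

Before screening, he should repeat the culture at about 40 µM free calcium, using roughly 2.2 mM HEDTA and checking the concentration. Expect better BK retention, but since the evidence is limited, compare against fresh tissue and equally old untreated cultures.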